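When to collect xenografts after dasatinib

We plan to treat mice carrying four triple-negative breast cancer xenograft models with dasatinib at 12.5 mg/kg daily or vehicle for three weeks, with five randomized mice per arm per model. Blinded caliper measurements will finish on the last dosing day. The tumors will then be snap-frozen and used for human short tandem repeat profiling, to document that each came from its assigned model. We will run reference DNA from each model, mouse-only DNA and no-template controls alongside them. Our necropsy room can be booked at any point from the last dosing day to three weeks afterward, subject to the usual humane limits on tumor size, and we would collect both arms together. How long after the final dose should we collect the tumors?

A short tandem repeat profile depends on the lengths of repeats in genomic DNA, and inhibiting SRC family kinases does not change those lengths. Is there anything, then, that a delay would improve? If these samples were meant for a signaling study, you would have to choose between measuring tumors under treatment and following them after withdrawal. Here they only have to match their reference DNA, and your caliper data will already be complete, so neither result depends on whether the drug's effects have worn off.

A responding tumor could contain more necrosis and fewer human cells, but even a small frozen piece should yield ample DNA for these short amplicons. Treatment might also favor a subclone that has lost an allele, yet that would not make one model resemble another across many loci. Your planned controls already cover host DNA and reagent contamination.

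Collect both arms on the last dosing day, once the final measurements are done, and freeze them as planned. That spares the mice further tumor growth and avoids having vehicle animals reach humane limits before your booking.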